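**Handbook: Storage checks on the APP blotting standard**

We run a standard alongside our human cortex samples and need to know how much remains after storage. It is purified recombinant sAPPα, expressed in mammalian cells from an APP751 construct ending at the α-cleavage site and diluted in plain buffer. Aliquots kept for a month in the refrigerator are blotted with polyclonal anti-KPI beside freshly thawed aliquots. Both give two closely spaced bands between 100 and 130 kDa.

Sum both bands and report them as sAPPα.

In cortex extracts, that would be unsafe. Anti-KPI can detect an unidentified band near 100 kDa that sAPPα and sAPPβ antibodies miss, and the upper band may contain full-length APP. This standard is a purified protein made without a membrane anchor, so it supplies neither full-length APP nor other tissue proteins. Its two bands most likely differ in glycosylation.

1. Load equal volumes of stored and fresh standard in triplicate, because adjusting for protein concentration would conceal losses to the tube wall.
2. Include a dilution series of fresh standard to confirm that the signals lie in the linear range.
3. Place one fixed-size box around both bands in each lane, since both represent the protein of interest.
4. Subtract background from a nearby clear region so that membrane haze does not count as protein.
5. Calculate percentage recovery as 100 × mean stored signal ÷ mean fresh signal.

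There is no need to exclude a band or to co-probe with cleavage-specific antibodies for this check.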